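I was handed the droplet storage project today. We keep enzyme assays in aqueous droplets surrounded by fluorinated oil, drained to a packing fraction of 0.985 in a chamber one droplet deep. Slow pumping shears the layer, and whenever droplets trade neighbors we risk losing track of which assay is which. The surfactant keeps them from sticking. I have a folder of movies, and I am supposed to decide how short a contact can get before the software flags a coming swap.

My instinct is to wait until the oil junctions nearly touch. But gentle pumping doesn't guarantee gentle shrinkage. Even without adhesion, a contact with one junction width still flat can vanish by the next frame, so my flag would come too late.

I'll provisionally put the threshold at that flat length. It is a rough figure from a single emulsion system, so I'll track many swaps, mark where rapid collapse starts, and repeat at different camera and pump speeds. Our packing is too wet for a trustworthy vertex simulation, so the images must decide.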